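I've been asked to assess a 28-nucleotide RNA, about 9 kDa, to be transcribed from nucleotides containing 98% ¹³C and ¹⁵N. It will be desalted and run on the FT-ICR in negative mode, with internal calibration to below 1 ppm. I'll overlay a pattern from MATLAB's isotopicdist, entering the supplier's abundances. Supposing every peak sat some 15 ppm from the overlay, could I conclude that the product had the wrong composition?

Sodium adducts come to mind first, but each adds about 22 Da, far too much to explain such a gap.

What I haven't examined is the overlay, which comes from a routine written for ordinary material and pushed to the opposite extreme. Changing a program's inputs doesn't necessarily change the assumptions behind its arithmetic. The prediction can become less accurate than the measurement that it is supposed to judge.

With almost fully labeled proteins, isotopicdist on otherwise default settings can be more than 15 ppm out, probably because its Fourier window, point count and mass reference suit natural abundance. That evidence is thin and doesn't cover RNA, so here I have only a suspicion, with no direction attached. Still, the calculation works from an elemental formula, and I could easily discard a correct transcript.

So I could conclude nothing about the RNA until I had tested the simulator. I'll add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass, and see whether a 100% simulation agrees well within 1 ppm. At 98%, its mean mass should equal the sum of the abundance-weighted atomic masses. I'll make the final overlay with emass, which calculates centroids directly, after the same checks. If the gap closes, the software caused it, and only if it persists will I investigate the RNA.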